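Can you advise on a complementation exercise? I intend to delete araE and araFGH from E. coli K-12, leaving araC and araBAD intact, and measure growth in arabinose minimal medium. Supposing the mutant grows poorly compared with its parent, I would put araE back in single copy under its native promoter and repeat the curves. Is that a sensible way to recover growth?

Your deletions remove both dedicated arabinose uptake systems while leaving catabolism intact. Poor growth that follows those deletions points directly to uptake, so restoring a transporter is the right response.

The same gene can be harmful in a different setting. In Pseudomonas taiwanensis equipped with XylE and a xylose isomerase pathway, existing uptake is sufficient, and even one natively expressed copy of araE gives lengthy lags that vary among clones. There araCBAD alone is the starting design, though reports from different labs are mixed and anyone building it should test both versions. Your mutant, by contrast, will have lost the uptake it normally relies on.

Verify the insertion, then grow the parent, the deletion mutant and at least two complemented clones together at the same arabinose concentration. Record lag and growth rate to confirm the rescue. Use an ordinary growth concentration such as 0.2%, since AraE has a lower affinity for arabinose than the AraFGH system. Go ahead and restore araE as planned.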